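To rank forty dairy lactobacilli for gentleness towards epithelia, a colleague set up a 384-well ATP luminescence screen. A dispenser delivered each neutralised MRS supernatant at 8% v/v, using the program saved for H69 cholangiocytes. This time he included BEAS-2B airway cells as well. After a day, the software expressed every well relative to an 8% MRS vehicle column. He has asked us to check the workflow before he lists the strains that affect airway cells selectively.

The saved dose needs to be revisited before any strains are ranked. Plain MRS can halve the MTT signal of BEAS-2B at around 3% within a day, whereas H69 needs about ten times more. At 8%, his airway vehicle column may be badly injured, which the software hides by calling it 100%. Dividing by that weak signal can turn small fluctuations into apparent hits.

Those tolerances rest on limited MTT evidence, so he should establish his own by luminescence:

1. Dose both lines with uninoculated, pH-matched MRS at the screen's cell density, medium and duration. Cover 4% to 0.0625% in twofold steps, with additional H69 doses approaching 40%.
2. Subtract cell-free blanks and express each signal as a percentage of cells given no broth.
3. Find the highest concentration at which both lines retain about 90%. It may be under 1%.
4. Repeat the screen at or below it, and only then divide by the vehicle column.

A claim of airway selectivity needs a dose at which both vehicle controls are healthy.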